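Larval escape assays test whether young fruit flies reject contaminated food. Larvae leave yeast containing Erwinia bacteria when it rests on nutrient agar, but stay on plain agar, probably because the bacteria need fresh nutrients to make repellents.

Likewise, isolated mouse muscle responds to stretch by making more protein in complete medium, but shows no detectable increase in buffer with glucose and amino acids, possibly for want of some nutrient. In both, sparse surroundings make a capable system look incapable.

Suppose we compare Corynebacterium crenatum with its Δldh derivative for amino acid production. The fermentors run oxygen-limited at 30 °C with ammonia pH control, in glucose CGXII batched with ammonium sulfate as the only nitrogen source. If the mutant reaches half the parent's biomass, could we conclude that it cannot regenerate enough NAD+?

Not yet, because this recipe is also pared down, and a missing ingredient can pass for an inborn defect. Glucose corresponds to the yeast, an obvious food that may not suffice. The omission is CGXII's usual urea, and we risk discarding a good producer.

In C. glutamicum under these conditions, urea restores Δldh growth from about half to roughly parental. Nobody knows why, although making less acid does draw less ammonia. For C. crenatum this is a suspicion, to be tested before blaming redox balance.

1. Run both strains in replicate with and without 5 g/L filter-sterilised urea, keeping aeration, stirring and volume fixed.
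2. Look for the growth gap to narrow with urea.
3. Shortlist by titre per dry biomass, checking absolute titre too.
4. Compare candidate and parent in fed-batch, in whichever medium restores growth.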